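A hydroxyl on an RNA's end hides it from sequencing that captures only monophosphates. In Bacillus lacking RNase J1, such ends appear only after an unidentified activity trims two nucleotides, so the cut is mapped in the wrong place.

Similarly, brain tissue can be negative with a sensitive metal stain yet positive by mass spectrometry, probably because the metal is in an unstainable form. Each method sees only some versions of its target.

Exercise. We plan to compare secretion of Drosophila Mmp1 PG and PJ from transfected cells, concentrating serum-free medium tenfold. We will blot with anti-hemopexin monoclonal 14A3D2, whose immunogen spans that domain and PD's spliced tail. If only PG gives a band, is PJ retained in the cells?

Solution. Two forms are being compared through one recognition site, so a blank may reflect the form rather than the amount. PG resembles the capturable end or stainable deposit, and PJ the overlooked one. Unlike the RNA, it leaves no displaced signal as a clue, and we would wrongly infer retention.

Align both proteins with the entire immunogen. PG is identical to PD and PF, and so contains all of it. PJ lacks about 30 residues just beyond the domain that PF shares with PC. The antibody detects those two and misses PJ, so it probably binds there, and the blank says nothing about secretion. Tag both constructs and probe lysate and medium with anti-tag, which should reveal PJ in the medium.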